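## The inherited band understates predictability

Prestimulus cortical synchronization is conventionally measured as local field potential (LFP) power at 1–5 Hz divided by power at 1–50 Hz, a definition inherited from anesthetized recordings. In awake mouse barrel cortex, this choice understates how predictable whisker-evoked responses are. Combined with prestimulus voltage (activation), it predicts above chance, but tuning the numerator band per recording raises held-out variance explained by about half, although most variability remains unexplained. The best band is typically around 1–27 Hz and sometimes reaches 40 Hz.

After tuning, combining channels from the same laminar probe adds nothing. LFP near layer 4 best predicts the layer 4 response, and current source density does worse.

## How to tune the band

1. Collect a few hundred trials and reserve 30% for testing. Avoid filters that leak the response backward in time.
2. Take the first 25 ms of the layer 4 response, subtract the onset voltage, and describe it with two principal components. Bin each component's weights into quintiles.
3. Compute activation, in millivolts, as the mean LFP over the last 10 prestimulus milliseconds minus the mean from −1000 to −200 ms.
4. From a 2-s prestimulus spectrum, divide candidate-band power by 1–50 Hz power, trying upper limits from 5 to 40 Hz.
5. Using activation and this ratio, predict each component's quintile mean. A Gaussian-kernel support vector machine (scale 3, box constraint 1) is a workable classifier.
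6. Select the band by five-fold cross-validation, then score variance explained on the reserved trials, with shuffled labels as a chance control.

## Why it might work

One possible explanation is that quiet and active wakefulness differ at frequencies well above 5 Hz. Alternatively, a wide-band ratio may indirectly track gamma activity or movement-related signals. Tuning improves prediction either way.

## Checking and scope

If your system differs, compare 1–5 Hz, fixed 1–27 Hz and the tuned band on the same reserved trials, keeping the simplest option that matches the best score. Where routine tuning is impractical, make that comparison on existing data and try fixed 1–27 Hz first.

The benefit is established for early LFP responses to passive single-whisker deflections in awake, head-fixed male C57BL/6J mice. Treat it as an open question for anesthesia, task performance, spiking, later responses, and other areas or species.

## The default

In awake barrel cortex, use one LFP channel near layer 4, tune the numerator band for each recording, and report performance on reserved trials.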